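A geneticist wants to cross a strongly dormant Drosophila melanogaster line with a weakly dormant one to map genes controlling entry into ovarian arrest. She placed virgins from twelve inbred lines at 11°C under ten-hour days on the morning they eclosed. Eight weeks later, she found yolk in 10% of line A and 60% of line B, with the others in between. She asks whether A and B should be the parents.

All the lines were scored only at eight weeks, when arrest may already be wearing off.

Question 1: Why does this ranking not identify the right parents?

Answer: Under these conditions, yolk can appear in roughly half of females within two weeks, become rarest near three, and return in about half by six to nine weeks without warming. Line B may have arrested as deeply as A and simply resumed sooner. The cross would then map maintenance of arrest when she meant to study entry.

Question 2: What should she measure before crossing?

Answer: She should chill each candidate line within hours of eclosion and dissect at 0, 1, 2, 3, 4, 6 and 9 weeks, with at least four independent groups of about ten each time. A female is positive if any chamber is at stage 8 or beyond. The most advanced stage and any degeneration should also be recorded. Each proportion p among n females has standard error sqrt(p(1−p)/n), so forty females give a 95% margin near 15 points at 50%, before vial variation.

Newly eclosed controls should lack yolk, and controls held for a week at 25°C should all have it. A group rewarmed after three weeks should produce some mature eggs within a week. These checks also show whether A merely has defective ovaries.

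Question 3: How should the curves decide the cross?

Answer: She should locate each line's own minimum, because the three-week estimate rests on limited evidence and its timing and depth need checking in each background. Suitable parents differ clearly in how low their yolk incidence falls, and their descendants should be scored when that difference is evident. If A and B reach similar minima and separate only later, they suit a study of maintenance, and she should seek another pair for entry.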